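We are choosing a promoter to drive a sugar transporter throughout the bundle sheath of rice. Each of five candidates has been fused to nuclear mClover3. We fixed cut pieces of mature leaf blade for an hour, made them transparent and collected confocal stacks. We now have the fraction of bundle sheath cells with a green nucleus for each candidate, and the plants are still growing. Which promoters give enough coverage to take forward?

Start from how a nucleus gets counted. With living brightness B, fraction r surviving preparation and optical transmission t, it scores when B × r × t exceeds the detection threshold. Clearing raises t, but inadequate fixation can lower r. Dim nuclei should disappear first, so a modest, uniform promoter could look patchy and be wrongly rejected.

In ClearSee, r depends on both protein and fixation. Fixing for 1.5 hours serves mTurquoise2, mKOκ and tdTomato, while mNeonGreen survives poorly despite scraping or overnight fixation. Your mClover3 needs both scraping and three hours. This knowledge is qualitative, so there is no value of r to correct by.

Prepare new pieces before ranking. Scrape the wet adaxial surface two or three times with a razor. Fix 5 mm segments in fresh 4% formaldehyde with 0.1% Silwet L-77 for three hours under vacuum at room temperature, cycling five times initially and every 15 minutes thereafter. Wash and clear. Recount once shallow nuclei look comparable in live and cleared pieces of one leaf at matched settings.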